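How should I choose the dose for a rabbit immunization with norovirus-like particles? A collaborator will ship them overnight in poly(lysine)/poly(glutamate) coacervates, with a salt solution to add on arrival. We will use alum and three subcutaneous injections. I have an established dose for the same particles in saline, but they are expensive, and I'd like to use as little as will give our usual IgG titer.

You would be borrowing a dose from a clean preparation for one that still contains its shipping material. Equal amounts need not be equally available, because whatever held the cargo in transit may screen it or compete with it afterward.

In your case, charged polypeptides might conceal epitopes or displace particles from alum. The established dose could underperform, and cutting it because polycations can be adjuvants could cost you the whole immunization.

Allow for less IgG per microgram. That is the direction for parvovirus released from these coacervates and injected into mice with alum, even with no heating and full infectivity. The explanation remains open, and your particles in rabbits may behave differently.

Ask for some never-encapsulated particles too. Compare antibody binding in solution at equal capsid concentration, and compare how much antigen pellets with alum, using an alum-free blank to catch sedimenting droplets. Then pilot both preparations at your established dose with equal alum. Reduce the dose only if the titers justify it. If the shipped material lags, use free particles, or try removing the polypeptides before adding alum and check whether that restores the response.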